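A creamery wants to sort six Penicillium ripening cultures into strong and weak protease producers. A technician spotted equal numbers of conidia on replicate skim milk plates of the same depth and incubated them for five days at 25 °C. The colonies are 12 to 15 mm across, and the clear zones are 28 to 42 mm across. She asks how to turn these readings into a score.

Each plate records two fronts moving out from one spot. The mycelium reaches radius C/2, where C is the colony diameter. Protease diffuses outward and clears the milk to radius H/2, where H is the clearing diameter. The visible band is their difference, so its width is (H − C)/2.

That width loses its meaning when the mycelium keeps pace with the clearing, as can happen with Aspergillus oryzae. It then approaches zero even for a good secretor. Such plates need 3 days at 30 °C followed by 7 days at 4 °C, which stops growth while digestion continues.

Here, even the largest colony paired with the smallest zone would leave (28 − 15)/2 = 6.5 mm. Clearing is well ahead of growth in every culture, so a week of refrigeration is unnecessary.

The technician should use today's readings, report C, H, and the width for each plate, and group the cultures with the replicate scatter in mind. The groups are rough, so any difference that decides a purchase deserves a supernatant assay at ripening pH and temperature.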